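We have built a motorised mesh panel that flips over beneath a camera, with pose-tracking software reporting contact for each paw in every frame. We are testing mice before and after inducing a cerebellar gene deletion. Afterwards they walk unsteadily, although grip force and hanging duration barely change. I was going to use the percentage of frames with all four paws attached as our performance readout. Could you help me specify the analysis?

That percentage could improve as coordination deteriorates. Ataxic mice tend to stay anchored, whereas able climbers sometimes swing from their front feet.

Program two readouts instead. Count bouts with hindpaws detached and forepaws holding, excluding missed grasps and immediate falls, and provisionally treat more as better. Then count and time motionless bouts, treating more as worse. Start at a one-second threshold, since three seconds could lose many.

Express both per minute hanging. Your rig is unvalidated, so verify detections on coded clips and check each direction against beam walking within each condition.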